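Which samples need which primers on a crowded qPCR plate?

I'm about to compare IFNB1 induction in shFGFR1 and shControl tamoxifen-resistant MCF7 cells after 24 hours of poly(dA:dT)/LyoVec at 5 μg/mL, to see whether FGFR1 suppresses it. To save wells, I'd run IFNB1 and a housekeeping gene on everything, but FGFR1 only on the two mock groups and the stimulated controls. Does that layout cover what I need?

Best answer: You've left out the group that matters most, the stimulated knockdown. In these cells, that treatment returns silenced FGFR1 mRNA all the way to control levels. Stimulated controls show no change, so your layout would look reassuring and miss it.

Run FGFR1 on all four groups from the same RNA as IFNB1, even if it takes another plate. Work out normalized shFGFR1 over shControl for mock and stimulated samples separately. If stimulation pushes that fraction toward one, report any lack of an IFNB1 difference as inconclusive.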